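How far can a cell marker be trusted away from home? In mouse colon, the surface proteins used to recognise dendritic cells, which instruct other immune cells, also pick out unusual macrophages. These lack the protein normally used to exclude macrophages, and so swell the dendritic count.

In mouse placenta, a genetic label for vessel lining also marks some trophoblast, the tissue bordering maternal blood, probably because it expresses the same gene. Fetal vessels are overestimated. Each rule has met a population that its makers never considered.

**Worked case**

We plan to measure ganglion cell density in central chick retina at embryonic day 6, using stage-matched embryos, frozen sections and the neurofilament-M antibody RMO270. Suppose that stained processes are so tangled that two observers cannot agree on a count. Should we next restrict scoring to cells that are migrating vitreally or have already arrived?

Both versions let one protein name the cell, which fails wherever other lineages share it. Like colon and placenta, young retina contains such lineages: precursors of all its neuronal classes temporarily make neurofilament-M, as well as the RA4 antigen. Amacrine and horizontal precursors even migrate in the same direction. The observers might come to agree, but on an overestimate.

Change the stain instead. Use mouse anti-Islet1 at 1:50, or anti-Hu C/D at 1:100, with rabbit anti-Prox1 at 1:5,000, and count positive cells that lack Prox1. Because the overlap here depends on age, this replacement itself holds only through about day 6. By that day, the first cholinergic amacrine cells are also Islet1-positive and Prox1-negative, so with either marker, exclude choline acetyltransferase-positive cells or cross-check with Brn3a.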